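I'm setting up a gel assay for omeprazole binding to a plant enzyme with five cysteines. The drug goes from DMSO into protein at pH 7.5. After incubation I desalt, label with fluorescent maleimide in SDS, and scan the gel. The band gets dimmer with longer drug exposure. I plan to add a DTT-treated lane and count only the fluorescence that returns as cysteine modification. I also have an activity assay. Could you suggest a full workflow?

Your omeprazole goes into neutral buffer without acid activation, so real cysteine modification may give no returning fluorescence. Acid-activated drug makes disulfides that DTT removes. Unactivated drug can make adducts that withstand DTT, probably because sulfur bonds to benzimidazole carbon 2. Your rule would score those as zero. Measure modification from the signal lost, and test reversibility separately.

First, prepare parallel reactions with unacidified and acid-activated drug at the same final pH. At several excess drug concentrations, fit activity to A(t) = A₀exp(−kt). The slope of k against concentration is the second-order constant, which lets you choose sampling times.

Next comes the decisive test. At around 75%, 50% and 20% residual activity, take a sample for immediate analysis and give another 5 mM DTT for 15 minutes. Keep a DTT-free reaction running. Compare each reduced sample with the one taken as DTT went in, because simply quenching the drug will make it look better than the continuing reaction.

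Centrifuge and desalt before labeling, since modified protein may precipitate and DTT consumes maleimide. Divide each band's fluorescence by its total protein stain, then by the same ratio for a matched drug-free control. If all five cysteines label in that control, multiply by five to estimate free thiols per monomer.

If fluorescence and activity both rise, a disulfide is likely. Fluorescence returning alone points to lasting structural damage. If both hold level, suspect a reduction-resistant adduct.

Finally, look for unfolding or dissociation by circular dichroism and size exclusion, and send DTT-treated protein for tandem mass spectrometry. Search for two-ring and benzimidazole-only adducts. Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but allow shifts a few daltons away. Mutate the modified sites to learn which affects activity.

This behavior has little testing across proteins, and the bond's identity is uncertain. Include a lane reduced in denaturant, which should brighten if the adduct is just a buried disulfide.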